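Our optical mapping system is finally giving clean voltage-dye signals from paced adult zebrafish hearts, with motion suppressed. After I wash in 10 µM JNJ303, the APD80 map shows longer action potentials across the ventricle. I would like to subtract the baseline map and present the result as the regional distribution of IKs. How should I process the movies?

A difference map normally locates the blocked current, but JNJ303 barely inhibits zebrafish Kv7.1/KCNE1 (IC50 above 100 µM), so yours probably shows an off-target effect. Map APD80 − APD25, the interval from 25% to 80% repolarization, and compare it with time-matched controls. IKs block should widen it. Then block IKr with 10 µM E4031 for 30 minutes, confirm stability, and add JNJ303 on top. Prolongation due to IKs should increase. Expect JNJ303 to do neither detectably, in which case label the figure as drug-induced prolongation with an unidentified target.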